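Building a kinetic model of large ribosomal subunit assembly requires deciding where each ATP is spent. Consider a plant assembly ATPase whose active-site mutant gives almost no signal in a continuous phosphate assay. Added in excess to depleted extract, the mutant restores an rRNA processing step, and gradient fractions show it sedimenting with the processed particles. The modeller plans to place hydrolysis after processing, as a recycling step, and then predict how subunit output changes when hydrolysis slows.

The mutant's persistence on processed particles is the telling detail. It may have split ATP, allowed processing and become stuck with the products inside. That would also give little free phosphate, so these data cannot place cleavage after processing. The wrong order would make the model predict a recycling delay where processing itself would stall.

Write binding, ATP cleavage and product release as separate transitions, and constrain them individually. First incubate mutant-bearing precursors with alpha-labelled ATP under single-turnover conditions. Denature timed samples and measure total ADP, subtracting a control without the factor. If ADP forms at least as fast as the RNA is processed, the rescue cannot exclude a need for cleavage.

Next, give stalled precursors buffer, 1 mM ATP or 1 mM AMP-PNP for an hour with each protein, and compare processed/(processed + precursor). Stimulation by the analogue supports placing processing directly after binding. A negative result leaves the order unresolved. Constrain departure separately by following the ratio of factor to core protein.

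Until then, run both orders and report both predictions.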